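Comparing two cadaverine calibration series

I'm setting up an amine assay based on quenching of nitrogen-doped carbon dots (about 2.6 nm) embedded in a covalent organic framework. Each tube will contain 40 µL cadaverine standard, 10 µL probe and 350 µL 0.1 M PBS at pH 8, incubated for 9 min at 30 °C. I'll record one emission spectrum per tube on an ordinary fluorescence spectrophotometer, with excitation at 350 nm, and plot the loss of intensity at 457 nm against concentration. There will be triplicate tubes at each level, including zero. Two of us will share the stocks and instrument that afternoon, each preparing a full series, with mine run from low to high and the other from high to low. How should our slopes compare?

If the slopes disagreed despite tight triplicates, the likely cause would be something that changes with running order. A progressive loss of fluorescence would steepen the ascending series and flatten the descending one.

Bleaching at 350 nm is one candidate. However, each tube receives fresh probe and is scanned once, so exposure does not accumulate along the series. Any small fractional loss is shared by all tubes, including the zeros, and by both operators. Carbon dots are also generally photostable during a brief scan in an ordinary instrument.

Another candidate is a change in the probe delivered or in its incubation time, since framework particles can settle and tubes can queue for reading. To matter, this drift would have to be an appreciable fraction of the total quenching. That is unlikely if the stock is mixed before pipetting and additions are staggered to keep each incubation at nine minutes.

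The two slopes should therefore agree within pipetting and fitting error, with intensity loss increasing with cadaverine concentration over the linear range. Running low to high or high to low should make no systematic difference.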